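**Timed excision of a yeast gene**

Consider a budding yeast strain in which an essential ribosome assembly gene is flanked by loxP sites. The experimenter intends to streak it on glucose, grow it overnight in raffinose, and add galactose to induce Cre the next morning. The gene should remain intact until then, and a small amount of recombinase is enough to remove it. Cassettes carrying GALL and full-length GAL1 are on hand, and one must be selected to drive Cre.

Full-length GAL1, integrated once, is the better starting point. It is natural to expect less background from GALL, which reaches only about 2% of GAL1's induced output. In raffinose, however, GALL is the leakier promoter. Silence in this medium relies on Gal80 inhibiting Gal4 at two adjacent sites, and the loss of one of them probably accounts for the leak. Glucose conceals the defect by adding Mig1 repression.

To verify the choice, place each promoter before the same fluorescent protein as a confirmed single copy. Omit any degron, since rapid turnover hides weak expression. Measure steady-state fluorescence in raffinose, subtract the signal of reporter-free cells in that medium, and divide by the similarly corrected signal of fully induced GAL1. Prefer the lowest value among promoters that induce adequately.

Reporter values are not excision rates and can vary between strains. Assay excision by qPCR after the overnight growth and in an uninduced control at the experiment's end. If it is too frequent, shorten the raffinose period or add a second control over Cre activity.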